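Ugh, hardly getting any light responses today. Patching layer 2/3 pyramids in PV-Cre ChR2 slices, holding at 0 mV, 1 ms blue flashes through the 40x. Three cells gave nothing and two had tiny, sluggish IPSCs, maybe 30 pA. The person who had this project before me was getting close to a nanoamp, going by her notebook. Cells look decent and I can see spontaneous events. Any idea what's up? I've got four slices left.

My best bet is that too little light is reaching the slice, with weak ChR2 expression a close second. Both leave PV cells barely reaching threshold, and healthy cells with outward spontaneous events at 0 mV suggest your recording is fine.

Check the light before using another slice. Set a long pulse and look for a bright blue spot on paper under the 40x. Make sure the shutter and field stop are open, neutral density filters are out, the right cube is in and the LED is turned up. If you have a meter, a few milliwatts at 470 nm out of the objective should be plenty. Check with your actual protocol too, since the command voltage may be set low.

Then look at the fluorescent tag in the slice that's already on the rig. You should see a mesh of labelled axons around the pyramidal somata. If it's viral, you may be outside the injection site or too early, as it usually needs about three weeks. If it's a reporter cross, check the genotype and age, because PV-Cre comes on late and expression can be weak before about four weeks.

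Next, patch a pyramid in the brightest area and try 1, 2 and 5 ms at full power, 20 seconds apart. A big, fast IPSC with longer pulses means you were near threshold. If it stays small, patch a fluorescent cell. It should spike on every flash, and if it doesn't despite good light, expression is the problem. If it does, suspect cut connections or poor access, so go deeper and keep series resistance under about 20 megohms.

Also check her notebook for power, internal and holding potential. High chloride at -70 mV gives huge IPSCs, but that same internal gives almost nothing at 0 mV.

If there's no fluorescence in any slice, stop there, fix one to check expression and save tissue for genotyping.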